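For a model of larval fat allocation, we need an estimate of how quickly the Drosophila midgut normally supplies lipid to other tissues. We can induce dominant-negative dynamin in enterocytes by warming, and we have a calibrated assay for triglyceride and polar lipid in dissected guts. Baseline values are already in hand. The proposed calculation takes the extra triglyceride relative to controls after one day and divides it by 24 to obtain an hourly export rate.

Each triglyceride reading is the starting store plus accumulated uptake and synthesis, less accumulated export and consumption. Let D be blocked minus control triglyceride, each normalised to polar lipid. If only export differs, the slope of D equals the export prevented.

That condition cannot be assumed for a day. With dynamin inhibited, droplets rise within 3 hours, are plentiful at 6, and are strongly reduced by 24. Uptake may fail later, although this has not been tested. Dividing the final difference by 24 could give your model a tiny or even negative export rate.

Use the rising phase instead. Shift larvae onto prewarmed food and assay at 0, 3 and 6 hours with identically treated driver-only controls. If loading is still increasing, calculate

apparent export rate = [D(6 h) − D(3 h)] / 3 h.

The timing rests on qualitative second-instar imaging, so check it by Nile red staining, adding 9, 12 and 24 hours, and move the interval earlier if needed. Treat the rate as provisional, because an incomplete block or falling uptake would make it an underestimate.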